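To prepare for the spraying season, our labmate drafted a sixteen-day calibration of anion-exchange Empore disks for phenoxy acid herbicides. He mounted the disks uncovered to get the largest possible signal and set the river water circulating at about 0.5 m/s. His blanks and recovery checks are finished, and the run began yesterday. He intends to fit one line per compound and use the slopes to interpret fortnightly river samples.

The mounting should change now, while only a day has been lost. Uncovered disks do collect herbicide faster, but at this flow they may begin losing their structure after roughly a week. Much of his series could be hard to handle or extract, and no extract cleanup repairs that. Bare disks belong in presence-or-absence surveys lasting one to four days. The one-week limit is approximate and its cause unknown, so he should expose spares before trusting anything longer.

I recommend repeating the setup with 0.2 µm polyethersulfone covers, soaked overnight in methanol and rinsed. He should replace the spiked water before the samplers clear about 10% of its volume, measuring concentrations before and after each change.

A single sixteen-day line is also unsafe, since some compounds reach half of equilibrium in about six days despite the cover. He should fit M(t) = M∞(1 − exp(−kt)) to accumulated mass, then regress only the points up to ln(2)/k. That slope divided by the mean water concentration is the sampling rate. His fastest-equilibrating herbicide should set the river retrieval interval.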